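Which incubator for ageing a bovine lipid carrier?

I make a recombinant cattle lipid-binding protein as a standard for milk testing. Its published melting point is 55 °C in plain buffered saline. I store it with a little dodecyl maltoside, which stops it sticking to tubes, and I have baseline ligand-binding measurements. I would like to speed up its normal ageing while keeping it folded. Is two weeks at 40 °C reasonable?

Best answer: Get a melting curve in your storage mixture before choosing. Your apparent 15 °C cushion belongs to another buffer, and even gentle detergents can encourage unfolding, probably by coating exposed hydrophobic surfaces.

The effect can consume most of that cushion. Scaffolded trimers of the SARS-CoV-2 receptor-binding domain melt near 49 °C without detergent but near 37 °C with 0.75% CHAPS, which puts their ageing temperature around 25 °C. Don't simply subtract twelve, though. The evidence is sparse and mixed, and detergents stabilise some proteins.

Scan your protein's tryptophan fluorescence between 20 and 95 °C, with and without the maltoside. On a plot of barycentric mean wavelength, mark where the first transition starts and where it is steepest. The latter is Tm. Go 10–12 °C below the Tm with detergent, and lower if unfolding has already started there. If Tm were 45 °C, you would try 33 °C.

Then assay against a −70 °C reference at 0, 1, 3 and 7 days. A quick fall suggests you should go cooler.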